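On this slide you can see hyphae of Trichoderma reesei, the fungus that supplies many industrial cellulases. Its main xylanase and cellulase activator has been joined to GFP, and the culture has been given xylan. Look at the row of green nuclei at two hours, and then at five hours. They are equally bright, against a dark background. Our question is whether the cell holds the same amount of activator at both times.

These pictures cannot tell us. Proteases can consume the activator and spare the sturdy GFP, which in this fungus apparently remains in the nucleus. A shrinking pool can therefore look steady. So you freeze cells whenever you take a picture, extract them cold with protease inhibitors, and run equal amounts on an anti-GFP Western blot. Size separates the complete fusion from free GFP, at roughly 27 kilodaltons. If fragments take over, measure abundance from the complete band, normalized to loading. Test every new fusion, because some stay intact and others do not.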